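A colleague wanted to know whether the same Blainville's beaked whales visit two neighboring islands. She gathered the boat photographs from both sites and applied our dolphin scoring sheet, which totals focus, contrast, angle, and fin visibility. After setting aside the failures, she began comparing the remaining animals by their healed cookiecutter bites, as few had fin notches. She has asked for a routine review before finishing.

These identities rest on pits in the skin, yet the sheet was designed for fin outlines. Pits can stand out more from an oblique viewpoint, so her rejects may contain links between the islands. She should recover all images with readable marks, however angled or distant, and rate them using only focus and contrast. Angle and fin visibility belong in a second score that governs fin comparisons alone. The gain is not established for this species, so she should match a batch both ways and count the added links.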